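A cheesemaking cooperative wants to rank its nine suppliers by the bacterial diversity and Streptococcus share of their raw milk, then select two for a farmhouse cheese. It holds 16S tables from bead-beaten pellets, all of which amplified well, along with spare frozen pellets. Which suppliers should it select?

Reads come from opened cells, so each genus's share is proportional to its abundance times its recovery. Beating alone tends to underrepresent Streptococcus and Staphylococcus and depress Shannon diversity despite good amplification. Both rankings could therefore shift.

Before selecting, re-extract using lysozyme plus mutanolysin, then proteinase K, for 30 minutes each, then beads. Force does not guarantee accuracy, so pick gentle or hard beating by which better reproduces a known whole-cell mock containing both genera, Corynebacterium and Gram-negatives. Evidence across labs is mixed, so verify with digested and undigested replicates.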